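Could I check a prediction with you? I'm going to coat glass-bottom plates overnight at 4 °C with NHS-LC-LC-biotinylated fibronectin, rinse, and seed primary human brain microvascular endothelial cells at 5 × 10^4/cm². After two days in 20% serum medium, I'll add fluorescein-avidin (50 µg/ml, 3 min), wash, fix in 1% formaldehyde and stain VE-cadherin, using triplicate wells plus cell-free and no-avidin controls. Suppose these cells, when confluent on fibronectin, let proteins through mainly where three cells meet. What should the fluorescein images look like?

You should see a mostly dark field with discrete green spots, mainly at the vertices where three VE-cadherin outlines meet.

Avidin can only reach the biotin where it gets through the monolayer. It then binds very tightly, so a three-minute pulse should leave a small patch beneath each leak. Cell bodies and most two-cell borders should stay dark, and the spots will vary in size and brightness because not every vertex leaks equally.

Could the biotin change how the cells attach, and so move the leaks? It would have to spoil adhesion substantially. The NHS reagent modifies amines, mainly on lysines, and fibronectin's RGD binding motif contains none. Ordinary labelling leaves the protein adhesive, and over two days the cells also get adhesion proteins from the serum and lay down their own matrix. I'd expect a normal monolayer.

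Your cell-free wells should be bright and fairly uniform, while the no-avidin wells should show only faint background. In the overlay, look for green dots at the corners of the cobblestone pattern.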